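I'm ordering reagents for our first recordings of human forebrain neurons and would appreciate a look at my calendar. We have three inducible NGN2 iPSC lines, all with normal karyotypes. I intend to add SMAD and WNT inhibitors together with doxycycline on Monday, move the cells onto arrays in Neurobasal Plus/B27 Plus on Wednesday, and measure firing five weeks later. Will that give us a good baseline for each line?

Combining inhibitors with induction and plating directly into Plus is common, but it yields active neurons with poor forebrain identity. Concurrent SMAD and WNT inhibition adds little FOXG1, and early Plus drives even well-patterned cells toward posterior fates. I would rearrange your calendar.

Spend six days on patterning first, with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 (one day in E6, five in N2B27). Wash, and induce for two days with 2 µg/mL doxycycline.

Above all, replate into standard Neurobasal with vitamin A-free B27, and withhold Plus until seven days later. At plating, include maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Refresh 70% on day two. On day five, apply 1 µg/mL mitomycin C for an hour, then replace everything with retinoid-free medium containing 100 nM RO4929097.

Experience with this schedule is limited, so verify abundant FOXG1 and TBR1 and low HOXA1 in each line on day fourteen. Record through week seven, because activity may still be climbing at five.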